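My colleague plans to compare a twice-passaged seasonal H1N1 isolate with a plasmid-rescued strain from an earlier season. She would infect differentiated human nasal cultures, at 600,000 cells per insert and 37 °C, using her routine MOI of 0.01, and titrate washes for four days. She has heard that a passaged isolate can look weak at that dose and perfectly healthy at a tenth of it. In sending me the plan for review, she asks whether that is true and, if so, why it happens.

Yes, it is true. In human nasal cultures at 37 °C, a passaged isolate can fall behind a rescued virus at MOIs of 0.01 and 0.1 and draw level at 0.001. The isolate's curves flatten with the larger inocula, while the rescued virus reaches much the same titers at all three.

The reason is likely to lie in the preparation, and the best candidate is defective interfering particles. They go uncounted in an infectivity titration, compete with intact virus and can induce interferon. A larger inoculum may put them into more of the cells that intact virus infects. Less likely, something else in the stock provokes an antiviral response, or the viruses differ genetically in a way that counts only at higher doses.

Her single dose would not tell her whether her own isolate behaves this way, so I recommend these changes.

1. She should infect at 0.001, 0.01 and 0.1, using three inserts per virus at each dose, or 18 in all.
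2. She should confirm the cell count and multiply it by each MOI. For 600,000 cells, the inocula are 600, 6,000 and 60,000 TCID50.
3. She should put each virus's three curves on one graph to look for flattening, and make the main comparison between strains at 0.001. This reveals dose dependence but cannot explain it.
4. If the isolate trails only at a higher dose, she should obtain an independently prepared stock with a matching sequence. Both stocks should be run at 0.001 and that dose, with three inserts each, before she blames strain or stock.
5. If her stock trails the second one only at the higher dose, she should replace it or stay at 0.001. Naming defective particles in her paper would also require an assay for defective genomes.

She can return to 0.01 if the matched stocks agree at both doses and neither curve flattens. For this first run, I would approve the plan with all three doses and the conclusion resting on 0.001.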